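A marker is known to be exclusive only among the populations on which it was tested. Elsewhere, others may carry it.

Seven-gene typing is used to recognize a Staphylococcus aureus strain given to mice. Purchased animals can already harbor bacteria of the same type, so a failed inoculation may be scored as successful colonization.

CD33 and CD66c signal myeloid commitment in postnatal marrow. In fetal liver they are widespread on blood stem and progenitor cells, so removing everything positive risks throwing away the stem cells too.

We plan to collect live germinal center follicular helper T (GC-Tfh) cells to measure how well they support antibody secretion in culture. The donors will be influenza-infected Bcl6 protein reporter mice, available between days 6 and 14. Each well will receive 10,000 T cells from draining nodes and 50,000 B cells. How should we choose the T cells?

Selection must work across changing stages, where a customary signature may admit different cells.

| Signature | Intended target | Also selected |
|---|---|---|
| Sequence type | Introduced strain | Residents |
| CD33 or CD66c | Committed cells | Fetal stem cells |
| PD-1^hi CXCR5^hi | GC-Tfh | Cells preceding GCs |

An early sort could therefore credit GC-Tfh with another stage's helper activity.

At days 6–7, before GCs form, high-gate cells can have merely the Bcl6 level of intermediate PD-1+ CXCR5+ cells, far below that of mature GC-Tfh. Not every laboratory finds this, so compare early and late donors in a pilot. Aim to harvest near day 14, confirming GCs by B cell counts and GL7+ IgD-negative areas in companion nodes. Sort the high gate only when its mean reporter intensity clearly exceeds that of the intermediate gate.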